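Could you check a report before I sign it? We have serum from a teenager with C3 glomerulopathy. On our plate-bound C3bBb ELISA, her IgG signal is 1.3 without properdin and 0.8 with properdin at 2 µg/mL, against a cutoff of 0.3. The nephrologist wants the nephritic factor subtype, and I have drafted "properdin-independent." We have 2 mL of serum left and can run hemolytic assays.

Your draft could mislabel an antibody that properdin inhibits. Such antibodies often still bind above cutoff at 2 µg/mL, which is below circulating levels. The drop settles nothing either, because independent antibodies also lose signal. For now, report both values with the subtype undetermined.

Let function decide. Mix her serum equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Run time courses with and without the properdin inhibitor Salp20 at 6.25 µg/mL of undiluted serum. Score once control lysis reaches background, around 30 and 40 minutes with active properdin and 50 and 60 minutes with it blocked. Divide mean lysis by that of matching pooled normal serum. Each condition's cutoff is the healthy donor mean ratio plus three standard deviations.

Stabilization in both conditions means independent, only with properdin means dependent, and only under blockade means inhibited. Confirm with purified immunoglobulin in properdin-depleted and normal serum, then support the call by titrating properdin in your ELISA alongside functionally typed references.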